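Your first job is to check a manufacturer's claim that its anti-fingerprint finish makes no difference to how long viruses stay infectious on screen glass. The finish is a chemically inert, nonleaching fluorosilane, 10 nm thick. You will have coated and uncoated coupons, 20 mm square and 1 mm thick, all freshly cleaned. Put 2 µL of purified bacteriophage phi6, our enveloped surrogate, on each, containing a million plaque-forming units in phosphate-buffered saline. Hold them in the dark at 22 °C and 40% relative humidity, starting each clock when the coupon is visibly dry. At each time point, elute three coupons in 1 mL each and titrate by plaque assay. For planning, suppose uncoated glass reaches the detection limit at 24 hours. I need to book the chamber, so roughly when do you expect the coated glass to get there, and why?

An inert, nonleaching finish gives me no reason to expect chemical killing, and 10 nm of it will not alter the coupon's temperature. That makes 24 hours the tempting answer. However, a fluorosilane changes wetting, so the same inoculum will spread on freshly cleaned glass and bead on the coating. Assuming typical contact angles of about 15 and 105 degrees, your 2 µL would cover a spot roughly 4.3 mm across on bare glass and 1.7 mm across on coated glass, about a sixfold difference in area.

The bead will dry more slowly, but starting each clock at visible dryness removes that delay. Longer exposure to concentrating brine could cost some infectivity before time zero, though that lasts minutes, against many hours of subsequent decay. Poor recovery could also imitate faster killing, but a salt deposit should dissolve readily in 1 mL, so I would not forecast on that basis.

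What your clock does not remove is the shape of the residue. Standard phosphate-buffered saline leaves about 20 µg of salts from that drop, and with purified phage those salts are nearly the whole deposit. At 40% humidity they should largely crystallize. On bare glass I expect a thin, scattered layer, whereas the coating should gather the same material into a compact mound, smaller still if the drop's edge retreats. A thicker deposit can enclose more virions within and between crystals, sheltering their envelopes from air exposure and complete dehydration. Trapped brine could instead harm them, but with no added protein to protect the thin film, I think shelter is the likelier net effect.

I therefore expect the coated glass to reach the detection limit later, at roughly 48 hours. I am moderately confident of the direction, while the doubling is only a planning estimate. Book the chamber for 96 hours, with enough coated coupons to sample at 48, 72 and 96, and titrate both surfaces at time zero so that losses during drying or elution are not mistaken for a different decay rate.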